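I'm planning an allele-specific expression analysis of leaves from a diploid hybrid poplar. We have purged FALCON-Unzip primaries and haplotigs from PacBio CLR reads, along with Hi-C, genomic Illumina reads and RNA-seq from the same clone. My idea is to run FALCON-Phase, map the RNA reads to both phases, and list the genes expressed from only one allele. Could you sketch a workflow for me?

Your list depends on both alleles surviving into the reference, so secure that first. FALCON-Phase normally discards whatever lies outside a haplotig's aligned span. In a hybrid, those ends may hold divergent alleles or genes unique to one parent. Their RNA reads would then go unmapped or land on another copy, which can imitate silencing.

Take a Merqury baseline with the genomic Illumina reads. Next, change the placement script so that every placed haplotig runs from zero to its full length, still anchored by its alignment. Mince, and confirm that the pieces plus unplaced haplotigs add up to about the input length. Map the Hi-C reads, phase, and repeat Merqury on the combined phases. The missing k-mer peak at half depth should stay almost unchanged.

Annotate the pseudohaplotypes, but define allele pairs from unzip-style haplotigs aligned to the phased primary. Otherwise, copied primary sequence can make a hemizygous gene look like two identical alleles.

Keeping an end does not prove that it is correctly phased. Before calling an allele silent or absent, inspect genomic depth and spanning reads at that locus.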